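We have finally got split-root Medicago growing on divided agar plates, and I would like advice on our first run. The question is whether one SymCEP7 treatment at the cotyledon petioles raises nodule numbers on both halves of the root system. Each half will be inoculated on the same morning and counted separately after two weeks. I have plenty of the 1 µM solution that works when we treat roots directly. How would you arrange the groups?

Assign whole plants to water or to tenfold doses from 1 pM through 1 µM. Both halves share one shoot, so your existing solution could depress and postpone nodulation on both sides. In ordinary plate seedlings, petiole SymCEP7 stimulates at 10 pM to 10 nM, appears inactive at 100 nM and inhibits at 1 µM. Your series will show whether splitting shifts those boundaries. Apply the first drops on inoculation morning, but start any root-treated controls 48 hours earlier. Waiting a day probably loses the shoot response. Support for that is slim, so include a late group if you can.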